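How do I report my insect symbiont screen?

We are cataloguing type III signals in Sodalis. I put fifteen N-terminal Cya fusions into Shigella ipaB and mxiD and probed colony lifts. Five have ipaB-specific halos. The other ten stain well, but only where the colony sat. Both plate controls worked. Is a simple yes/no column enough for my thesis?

**Best answer:** Those ten cannot be marked "no" yet, since colony lifts often overlook real secretion. Grow each in broth in both strains, then blot cells and 25-fold concentrated medium, checking for lysis and IpaD secretion. Divide the medium band by the fold excess of culture loaded in its lane, then express that as a share of itself plus the cell band, using unsaturated exposures. Compare with secreted and non-secreted standards, as there is no established threshold. "Yes" requires a clear share from ipaB only. A faint band from a massively expressed fusion does not qualify.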